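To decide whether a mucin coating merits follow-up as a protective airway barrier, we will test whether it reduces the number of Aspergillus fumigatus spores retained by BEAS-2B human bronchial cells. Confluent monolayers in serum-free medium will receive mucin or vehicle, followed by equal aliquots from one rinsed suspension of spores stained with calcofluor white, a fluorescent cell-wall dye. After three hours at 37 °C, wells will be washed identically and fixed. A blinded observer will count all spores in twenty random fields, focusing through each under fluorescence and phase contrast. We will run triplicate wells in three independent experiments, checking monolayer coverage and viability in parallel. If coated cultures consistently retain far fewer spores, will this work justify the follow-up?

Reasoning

Your count will be the spores visible after washing, so the first question is whether a spore could be present but missed more often in coated wells. Calcofluor binds noncovalently, and resting conidia can stain modestly, so mucin might dim them or add haze. However, you are counting objects rather than measuring brightness, and conidia are refractile bodies two to three micrometres across. Focusing through each field with phase contrast as well as fluorescence should catch dim spores, including those perched in the coating. Optical losses are unlikely to mimic a large reduction.

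The spores could also change during the assay. Three hours at 37 °C allows early swelling, but germ tubes generally take longer, and the spores cannot multiply in that time, so one spore remains one countable object. Calcofluor can disturb wall assembly, but free dye has been rinsed away and both groups receive the same suspension. It might alter absolute adhesion somewhat, yet there is little reason to expect it to manufacture a strong mucin effect.

Fewer spores might instead mean fewer cells to hold them, if mucin loosened or injured the monolayer. Your coverage and viability checks address that directly, while identical washes, random fields and blinding guard against handling and selection bias. Three independent experiments are reasonable for recognising a large, consistent difference.

That leaves the step from retention to protection. Spores may bind mucin and leave with it during washing, but trapping followed by removal is how airway mucus normally works, so that would be a relevant success. Your total also combines attached and internalised spores, which suits a question about how many remain. Whether the coating reduces invasion or damage in a ciliated epithelium is properly a matter for the next stage.

Yes, I am fairly confident that consistently far fewer spores on healthy, intact coated monolayers would justify the follow-up. Go ahead as planned.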